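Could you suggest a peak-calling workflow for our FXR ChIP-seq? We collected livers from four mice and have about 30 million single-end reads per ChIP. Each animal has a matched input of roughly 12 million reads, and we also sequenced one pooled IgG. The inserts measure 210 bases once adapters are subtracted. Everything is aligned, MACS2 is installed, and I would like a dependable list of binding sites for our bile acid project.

Start by finding out what your controls do to the calls. An input can increase the count severalfold, because MACS2 takes its local background from the control, and thin or patchy coverage can set that background too low.

1. Run each liver three ways: with input, with IgG, and without `-c`. Hold `--nomodel --extsize 210 -g mm -q 0.05` constant, since a short automatic fragment estimate can itself inflate counts.
2. Remove blacklisted regions, then tabulate counts and overlaps. Repeat at `-q 0.01`, where a steep drop signals many borderline calls.
3. Spend most of your effort on peaks unique to each run, examining them apart from the strong shared ones. Check whether their summits rise above neighboring ChIP coverage and whether FXR motifs are more frequent than in matched random regions.
4. Keep a control that mainly removes artifacts or contributes convincing sites. If its additions are flat and lack motifs, take the no-control calls and delete those with obvious control pileups.
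5. Confirm that Nr0b2 and Abcb11 retain peaks, and report every run's count.

Support for this precaution is limited, so don't drop a control without doing the inspection.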